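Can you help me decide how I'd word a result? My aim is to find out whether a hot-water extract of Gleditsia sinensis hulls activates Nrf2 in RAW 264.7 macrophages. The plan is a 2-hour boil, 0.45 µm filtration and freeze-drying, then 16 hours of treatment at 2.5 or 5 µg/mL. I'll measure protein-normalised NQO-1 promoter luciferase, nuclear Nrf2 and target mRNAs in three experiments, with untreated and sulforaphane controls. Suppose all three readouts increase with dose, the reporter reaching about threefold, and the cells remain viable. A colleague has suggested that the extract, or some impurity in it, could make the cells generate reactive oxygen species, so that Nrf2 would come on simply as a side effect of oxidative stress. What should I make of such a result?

Your readouts cover successive steps in the pathway: Nrf2 accumulates in the nucleus, a responsive promoter becomes more active, and endogenous target transcripts rise. Their agreement across doses, in viable cells, is good evidence of activation, and a luciferase artefact could not explain the nuclear protein or mRNAs.

Your colleague may be right that reactive oxygen species are involved, but consider what would follow. Keap1 normally marks Nrf2 for degradation, and oxidants or electrophiles interrupt this by modifying Keap1 cysteines. Sulforaphane itself works through those cysteines. If the extract generates some oxidant, Nrf2 has still been activated, by one of its normal routes. Likewise, a minor constituent responsible for the effect would still be part of the extract you are testing.

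The suggestion would matter if you claimed that a particular compound acts directly on Keap1, or that the extract causes no oxidative stress. Your question requires neither claim, so you need no further experiment to answer it.

I would take the result as a clear positive and write: "A hot-water extract of Gleditsia sinensis hulls activated Nrf2 in RAW 264.7 macrophages. Treatment at 2.5 or 5 µg/mL for 16 hours dose-dependently increased nuclear Nrf2, target mRNAs and NQO-1 promoter activity, the last by up to about threefold, without loss of viability."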